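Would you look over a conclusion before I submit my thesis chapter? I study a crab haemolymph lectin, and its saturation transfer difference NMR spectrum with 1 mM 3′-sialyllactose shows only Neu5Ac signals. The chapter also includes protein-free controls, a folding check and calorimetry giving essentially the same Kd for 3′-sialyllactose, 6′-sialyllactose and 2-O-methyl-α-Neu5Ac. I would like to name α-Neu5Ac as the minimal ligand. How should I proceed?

Go ahead with that conclusion. Signals confined to a terminal sugar can mislead when its neighbour supplies necessary contacts through hydroxyls or positions with overlapping resonances. In that event, removing the neighbour weakens binding, and changing the linkage may too. Your calorimetry shows that the methyl glycoside binds as well as either trisaccharide, so there is no hidden need for galactose. Present the proton contact map as usual, put the three Kd values beside it, and state that α-Neu5Ac suffices. This claim requires no further experiments.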